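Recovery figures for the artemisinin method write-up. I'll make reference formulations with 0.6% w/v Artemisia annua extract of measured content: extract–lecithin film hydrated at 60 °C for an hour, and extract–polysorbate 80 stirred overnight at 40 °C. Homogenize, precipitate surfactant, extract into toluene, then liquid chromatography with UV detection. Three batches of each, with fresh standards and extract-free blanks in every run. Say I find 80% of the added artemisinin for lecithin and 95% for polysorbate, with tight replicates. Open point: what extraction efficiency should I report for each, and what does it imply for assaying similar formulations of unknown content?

I should report extraction efficiencies of 80% for the lecithin formulation and 95% for polysorbate 80, measured as overall recovery of added artemisinin, each with its standard deviation across the three batches. Uncorrected assays of similar formulations will read about 20% and 5% low. To estimate true content, I will divide lecithin results by 0.80 and polysorbate results by 0.95, equivalent to multiplying by 1.25 and 1.05.

These corrections assume the missing artemisinin was lost in the workup. Could the heating have destroyed it beforehand? That would require up to a fifth to decompose in an hour at 60 °C. Despite its peroxide bridge, artemisinin tolerates moderate warmth. Rapid breakdown takes much higher temperatures, strong acid or alkali, or a reductant such as ferrous iron, none of which is part of this preparation.

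The polysorbate result also gives a sense of scale, since overnight stirring at 40 °C and the entire workup together cost only 5%. Assuming roughly a two- to threefold rate increase per 10 °C, an hour at 60 °C equals about four to nine hours at 40 °C. The matrices differ, but the lecithin preparation has no greater heat exposure on that estimate. Heating is therefore an implausible explanation for the 15-point gap, which fits better with some artemisinin remaining in the lipid or precipitate.

The measured extract content establishes the input, fresh standards anchor the calibration, and the blanks check for signal from the excipients and reagents. Tight replicates across batches show that the shortfall is consistent enough to correct. For unknowns of similar composition and loading, I will apply the matching factor and carry its uncertainty into the reported content.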